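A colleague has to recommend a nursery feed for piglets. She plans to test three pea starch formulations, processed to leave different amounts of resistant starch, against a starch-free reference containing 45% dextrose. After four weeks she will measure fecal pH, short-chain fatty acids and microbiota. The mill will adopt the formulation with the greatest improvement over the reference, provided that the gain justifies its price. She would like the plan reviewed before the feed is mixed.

The purchase depends on whether the reference piglets stay healthy. Beagles given that much dextrose in starch-free food develop diarrhea, eat less and lose weight. Their fecal pH is high, their microbiota shifts, and their short-chain fatty acids are roughly two-thirds lower than on corn, apparently as a result of the illness. If piglets react likewise, even a useless pea formulation could look worth paying for. By contrast, a fourfold spread in resistant starch within one corn recipe leaves dogs with similar fatty acid totals and microbiota. Not all laboratories find the same, and peas in piglets could behave differently, so she should check both the reference and the starch response herself.

1. Give the reference to a few piglets for up to two weeks. Compare stool scores, fecal dry matter, intake and growth with those of littermates on the usual feed.

2. Set stopping rules beforehand. For dogs, the goal is 3.5–4 on a scale from 1 (liquid) to 5 (hard), and repeated scores under 3 end the test. Agree on piglet equivalents with the herd veterinarian, and also stop if intake and growth fall behind.

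3. Keep the reference if it passes. Otherwise, try pregelatinized starch in place of dextrose. That swap could fail too, so it needs its own pilot, as would a smaller dose of sugar.

4. Assay resistant starch in the finished feeds, and record tolerance in every group during the main trial.

5. Compare all pairs of diets. If the pea feeds resemble one another and only the reference stands apart, examine its health records. Report any diarrhea and analyze the tolerated feeds separately.

I recommend approving the pilot now and making the eventual choice among tolerated feeds only. If the pea formulations perform alike, the mill should pay no premium for extra resistant starch.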